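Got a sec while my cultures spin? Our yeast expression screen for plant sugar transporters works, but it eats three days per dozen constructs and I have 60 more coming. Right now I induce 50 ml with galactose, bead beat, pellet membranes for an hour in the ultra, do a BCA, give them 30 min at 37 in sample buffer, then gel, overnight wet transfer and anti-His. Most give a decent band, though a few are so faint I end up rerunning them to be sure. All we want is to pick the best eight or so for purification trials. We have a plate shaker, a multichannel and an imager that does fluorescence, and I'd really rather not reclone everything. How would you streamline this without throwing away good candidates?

I'd move to 24-deep-well plates, drop the ultracentrifuge and BCA, and rank everything by anti-His dot blot of crude lysates. Then run gels only on the best 16 to 20. All 60 should take about a week, with no recloning.

Grow duplicate 3 ml cultures under breathable seals, induce as usual and harvest equal cell amounts, around 10 OD units. Bead beat in 200 to 300 µl with protease inhibitors, using your existing beater unless the shaker proves equally effective, and clear at 3,000 g for five minutes. Harder spins start to cost you membranes.

Treat an aliquot with 1% SDS for 45 minutes at room temperature, dilute fivefold, and spot 2 µl of three serial dilutions onto nitrocellulose with the multichannel. Put empty vector and known strong and faint constructs on every membrane, and normalise to a total protein stain. A fluorescent anti-His conjugate gives you a quantitative readout in about two hours.

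Try this first on a dozen you've already ranked. For the faint ones, also split fresh lysate in sample buffer between room temperature and 37°C and compare on a gel. Even 37°C can cost a very hydrophobic transporter its band, probably through aggregation, so if any improve, include room temperature samples on later gels.

If yeast background swamps the weaker dots, run the same lysates on 26-well gels with a rapid semi-dry or one-hour wet transfer, which still saves most of the time. Either way, stop rerunning constructs that are faint without warming, since they won't make your top eight unless you particularly want them for their biology.

For the shortlist, prepare membranes and solubilise in 1% DDM for an hour at 4°C. Spin at 100,000 g for 45 minutes and blot total against supernatant. Pick on full-length, soluble yield, because a moderate expresser that extracts well often beats a strong one that is mostly misfolded. Keeping the shortlist generous and spread across subfamilies is your best protection against losing good candidates, and LMNG is worth trying on any favourite that extracts poorly.

If several tie, a small nickel resin pull-down followed by Coomassie will show which actually purify. Freeze a spare pellet from every well at harvest, so that any repeat skips the growth.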